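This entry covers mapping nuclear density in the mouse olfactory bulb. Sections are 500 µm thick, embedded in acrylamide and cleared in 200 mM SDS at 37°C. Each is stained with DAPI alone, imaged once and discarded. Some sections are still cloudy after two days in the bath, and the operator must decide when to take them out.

1. Continue clearing until the section is transparent, because haze obscures deep nuclei. Stopping at one to two days matters for antibodies, whose reach can shrink by day three, probably from epitope damage. DAPI binds DNA and needs no epitope.
2. Wash out the SDS, which interferes with staining, then add DAPI and match the refractive index.
3. Confirm that central nuclei are sharp, so that they can be counted separately.

Reports of the antibody effect vary. If you ever add immunostaining, check each antibody's signal against depth to set the timing.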